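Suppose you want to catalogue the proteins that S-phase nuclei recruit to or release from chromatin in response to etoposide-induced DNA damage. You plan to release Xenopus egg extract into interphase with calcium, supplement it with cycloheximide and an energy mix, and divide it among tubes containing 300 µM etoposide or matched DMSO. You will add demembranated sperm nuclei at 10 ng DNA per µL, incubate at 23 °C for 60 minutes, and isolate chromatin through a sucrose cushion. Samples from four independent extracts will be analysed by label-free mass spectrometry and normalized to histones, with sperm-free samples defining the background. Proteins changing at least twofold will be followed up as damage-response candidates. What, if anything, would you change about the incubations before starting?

Sperm at 10 ng of DNA per µL gives roughly 3,000 nuclei per µL, which a good extract should replicate. However, they enter as compact, envelope-free chromatin. They must exchange sperm proteins for histones, license origins and assemble import-competent nuclei before replication starts, usually after about half an hour. In this plan, etoposide is present throughout that construction.

The mass spectrometer will report how much of each protein pellets per unit of histone. Damage can change that ratio, but so can delayed nuclear assembly, reduced import or a different number of active forks. Four extracts would reproduce those differences just as faithfully.

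Sperm-free samples should account for material that pellets independently of chromatin, including drug-induced aggregates if they receive etoposide too. Matched DMSO covers the solvent. Cycloheximide prevents cyclin synthesis and return to mitosis, while repair proteins are already stockpiled. Histones should be a reasonable denominator once remodelling is complete, and the high dose is defensible in concentrated, lipid-rich cytoplasm.

The timing is harder for me to dismiss. Topoisomerase II acts on sperm chromatin during remodelling, so trapping it immediately could disturb assembly and provoke checkpoint signalling that suppresses the first origins, although results on whether early etoposide impairs nuclear assembly differ between labs. At sixty minutes, I might be comparing replicating controls with nuclei that barely entered S phase. Replication proteins that never loaded would appear to have been released, easily passing a twofold threshold. Later addition would still suppress further origin firing, but that would be a response of nuclei already in S phase, as intended.

I would therefore assemble nuclei in one drug-free reaction per extract, split it into etoposide and DMSO at about forty minutes, and harvest both twenty minutes later. Because extracts vary, I would confirm nuclear formation and fluorescent nucleotide incorporation in an aliquot before splitting. I am fairly confident this gives a more interpretable catalogue, although I cannot say how severely the original schedule would distort it.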